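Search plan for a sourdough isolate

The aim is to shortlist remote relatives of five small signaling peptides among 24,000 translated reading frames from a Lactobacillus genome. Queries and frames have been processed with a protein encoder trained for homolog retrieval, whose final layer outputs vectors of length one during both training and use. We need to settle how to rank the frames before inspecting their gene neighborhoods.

This encoder produces unit vectors by design, so cosine has no length information to throw away. That loss is the suspected reason cosine can miss divergent peptides in genome-wide searches of raw, mean-pooled ESM-1b embeddings, where Manhattan or Euclidean distance is preferable, although labs' findings differ. Here, squared Euclidean distance equals 2 − 2cos θ and gives an identical order. We will sort by descending cosine similarity as usual, checking that the five peptides retrieve each other in the top five against all the frames, with self-matches removed.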